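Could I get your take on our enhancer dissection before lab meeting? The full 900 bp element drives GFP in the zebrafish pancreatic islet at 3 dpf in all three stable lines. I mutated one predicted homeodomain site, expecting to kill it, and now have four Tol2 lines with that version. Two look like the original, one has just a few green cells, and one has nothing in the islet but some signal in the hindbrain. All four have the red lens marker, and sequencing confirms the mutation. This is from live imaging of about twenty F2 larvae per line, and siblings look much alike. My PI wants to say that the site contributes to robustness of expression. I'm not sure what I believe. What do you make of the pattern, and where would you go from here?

I think the site isn't essential for islet expression, and the spread among your lines is most likely due to position effects. Two mutant lines look normal, so the element can work without that site, at least in some genomic settings. Tol2 lines differ in insertion site and copy number, and the hindbrain signal looks like an enhancer trap. The red lens shows that the transgene is present, but doesn't guarantee that the neighborhood permits islet expression.

Your PI could be right, since a weakened enhancer should be more vulnerable to its surroundings. But three of three versus two of four is easily chance (Fisher's exact p is about 0.4). Similar siblings show that each line is consistent, but your replicates are the independent insertions, however many larvae you image.

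I'd go in this order:

- Check copy number by qPCR or ddPCR, and look at outcross ratios. Well over half the offspring with red lenses suggests multiple insertions, which could be masking a weaker enhancer in the two good lines.
- Cross to a red beta cell reporter and measure GFP intensity and cell counts at 3 and 5 dpf with fixed, unsaturated settings. Lines that look alike by eye can differ twofold. In the sparse and negative lines, also check that the red islet looks normal, since lost or altered cells could mimic a silent enhancer. That's less likely, but if the red cells are missing too, score the line as inconclusive.
- Inject both constructs side by side and score islet GFP blind in 50 to 100 lens-positive F0 larvae each, over several sessions. This averages over many insertions and would reveal a large effect within a couple of weeks.
- If the claim matters to the paper, compare both versions at one phiC31 landing site, such as a pIGLET line. Failing that, raise eight to ten single-insertion lines each. Robustness predicts more variable expression, or greater loss under a stress such as temperature.

Also check whether other homeodomain sites remain in the element, since redundancy would make a combined mutant the next construct.

At lab meeting, I'd show all seven lines and say, "The site is not strictly required for islet expression at 3 dpf, and we're testing whether it affects strength or reliability."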